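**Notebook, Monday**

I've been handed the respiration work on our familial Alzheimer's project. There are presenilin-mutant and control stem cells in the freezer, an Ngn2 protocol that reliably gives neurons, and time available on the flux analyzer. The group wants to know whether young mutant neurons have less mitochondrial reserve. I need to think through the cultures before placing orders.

My biggest decision is the medium. If I use our usual B-27, its antioxidants may cushion the mutants enough to give me a false negative. I'll make B-27 minus antioxidants the primary condition.

First, I'll induce with doxycycline for five days. Adding miR-9/9* and miR-124 would speed maturation, but I'd need a construct without Bcl-xL, since that could mask stress too.

On day 5, I'll stop doxycycline and put every line into Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means some protection remains. Sister wells get complete B-27, and everything gets fresh medium every three days.

I'll book days 12 and 20. With the microRNAs I could see a deficit at the first session, but Ngn2 alone may need the second, so I mustn't quit early.

I don't need low glucose. The assay medium gets 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. I'll inject 1 µM oligomycin, then FCCP titrated around 0.5 µM, then 0.5 µM rotenone and antimycin A. Subtracting the final rate from the last baseline gives basal respiration, and subtracting it from the FCCP rate gives maximal. My endpoint is spare capacity, taken as maximal divided by basal.

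To exclude selective death or slow differentiation, I'll count nuclei and stain maturation markers. I'll also score the fraction of CellROX-positive neurons for corroboration. If controls deteriorate, I'll shorten antioxidant withdrawal equally for all lines.

The evidence is thin, other labs get mixed results, and the antioxidant explanation is unproven. I'll pilot both media to check the effect and its size here. Any deficit goes into my report as vulnerability under reduced antioxidant support. Our amyloid and electrical measurements can stay in complete medium.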